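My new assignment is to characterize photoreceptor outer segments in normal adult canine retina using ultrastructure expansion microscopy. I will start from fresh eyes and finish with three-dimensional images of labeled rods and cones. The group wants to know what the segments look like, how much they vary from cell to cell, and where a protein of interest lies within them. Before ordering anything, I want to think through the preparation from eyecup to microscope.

A rushed version of this job would report preparation damage as natural variation. If I borrowed the mouse fixation, 15 minutes in 4% paraformaldehyde (PFA), the expanded outer segments would be severely disrupted, with some parts far more swollen than others. I might even trust them, because the widths of the connecting cilia and basal bodies would be fine.

Why does it happen? One possibility is that a short fix leaves the stacked membranes too poorly stabilized to withstand gel processing. Another is that they rip earlier, as the tissue is punched and pulled from the pigment epithelium. Neither explanation has been confirmed. The improvement with longer fixation is established in normal adult dogs, though, and I don't have to choose between the explanations if fixation is over before either stress begins.

That gives me my order of work. The eyecup spends 3 hours in 4% PFA and then 24 hours in 2% PFA. Less might suffice, but the minimum is uncertain, so I will use the full times. Only afterwards do I cut 5 mm punches and peel them. I will keep them unfrozen, as cryosections show mild outer segment damage. Then come the standard embedding, denaturation for 90 minutes at 95°C, staining and expansion, which should still be close to fourfold.

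I will label rhodopsin and cone arrestin alongside our protein and judge the preparation by the outer segment outlines. Some antibodies perform poorly after this much fixation. If ours does, I will try shorter, intermediate times and look at shape again before accepting one.

I could investigate the cause by comparing punches long-fixed after peeling with punches long-fixed before it. If only the latter were intact, that would implicate dissection. I don't need that answer to start, however. I will allow the extra day and leave the retina in the eyecup throughout.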